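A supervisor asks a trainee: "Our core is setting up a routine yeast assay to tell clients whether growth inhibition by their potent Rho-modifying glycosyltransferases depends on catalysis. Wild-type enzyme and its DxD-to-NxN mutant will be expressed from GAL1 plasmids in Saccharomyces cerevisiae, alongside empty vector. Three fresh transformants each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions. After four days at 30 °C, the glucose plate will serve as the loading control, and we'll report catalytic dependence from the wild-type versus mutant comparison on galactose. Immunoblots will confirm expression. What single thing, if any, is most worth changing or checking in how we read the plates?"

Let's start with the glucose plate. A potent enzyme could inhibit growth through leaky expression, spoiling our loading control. What would we do if it did? Repression is strong but incomplete, and a few enzyme molecules can modify many copies of an essential Rho protein. Wild type might then grow poorly while the mutant matches empty vector. Calling that uneven loading would throw away the very difference we want.

Could we count on galactose to show it anyway? Not safely. NxN need not abolish turnover, and induction raises expression by orders of magnitude, so residual activity, or the burden of the protein itself, could stop the mutant too. Two blank rows would tell us nothing about their relative activity, and diluting the cells leaves the dose per cell unchanged. We cannot say which enzymes will behave this way, but we risk wrongly telling a client that catalysis is unnecessary.

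We should therefore read glucose as a low-expression test, comparing wild type with mutant and vector, and rely on matched densities and the three transformants for loading. Consistent inhibition of wild type alone on either plate supports catalytic dependence, provided the mutant is expressed. If both grow on glucose and both fail on galactose, we report the assay as inconclusive.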